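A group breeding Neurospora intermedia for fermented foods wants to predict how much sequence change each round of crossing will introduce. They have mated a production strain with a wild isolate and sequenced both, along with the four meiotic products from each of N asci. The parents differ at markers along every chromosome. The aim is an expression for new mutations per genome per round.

Begin with when the mutations arise. Repeat-induced point mutation (RIP) acts while the parental nuclei are still separate. Each nucleus therefore contributes its own expected number of mutations, a or b, and each mutation normally reaches two of the four products.

Counting each event once gives a total of N(a + b). The usual division by 2N returns (a + b)/2. If the second parent lacks RIP, this approaches a/2, which describes neither strain, although the progeny still show plenty of RIP.

Wild strains can be deficient. In N. crassa, the natural rid mutant Mauriceville (FGSC2225) gains only a few mutations per cycle even with a proficient mate, which may gain over a hundred.

The two terms must therefore be estimated separately. Assign events by flanking markers, correct for detection, and calculate a = corrected count from A/N and b = corrected count from B/N. Include only proficient genomes in a typical rate, and report deficient ones separately.

The N. crassa evidence is narrow and may not transfer. Check rid in both breeding stocks, and inspect each genome's repeats for clustered C-to-T or G-to-A changes.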